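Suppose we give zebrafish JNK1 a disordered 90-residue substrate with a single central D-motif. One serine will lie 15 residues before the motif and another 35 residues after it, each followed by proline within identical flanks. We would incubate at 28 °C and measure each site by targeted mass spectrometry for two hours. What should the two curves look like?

Your targets lie on opposite sides of an attachment point. An enzyme that grips a chain in one orientation can favour one side, so counting residues is a poor guide to access. Here that count would nominate the serine at 15, and you might mistake its weak signal for a detection problem.

In the c-JUN system, JNK1 phosphorylates upstream sites very slowly, probably because the chain has to turn back. Downstream, from about 13 to 43 residues, distance hardly matters, and order mainly reflects flanks and a preference for serine over threonine. Your sequences match, so I suspect that the farther serine will rise first while the nearer one stays incomplete.

That needs checking, as other labs' results are mixed and your enzyme and scaffold are different. Fit both rates, extend the incubation, and include a variant with the upstream site and its flanks moved to 20 residues downstream. If orientation is responsible, that site should speed up markedly.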